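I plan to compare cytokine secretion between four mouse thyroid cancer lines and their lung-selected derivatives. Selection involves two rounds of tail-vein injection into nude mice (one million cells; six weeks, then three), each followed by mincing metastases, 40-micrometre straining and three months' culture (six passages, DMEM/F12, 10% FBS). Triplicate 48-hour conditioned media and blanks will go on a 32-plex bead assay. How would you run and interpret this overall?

If this gave you a convincing but wrong result, the likeliest blind spot would be which cells made the cytokines. Lung macrophages pass through a 40-micrometre strainer, and neither medium blanks nor a mouse assay can distinguish their products from the tumour's.

To remain a substantial fraction, though, they would have to keep pace with transformed cells for three months. Six splits at roughly 1:3 to 1:10 dilute non-dividing cells about a thousandfold to a millionfold, and macrophages tend to stay behind on trypsinisation. Tumour-derived CSF-1 or GM-CSF could sustain some, so persistence is possible, but I wouldn't expect it to dominate. Fibroblasts also usually lose out.

The other concern is that the derivatives get six months of additional culture. Drift could plausibly shift individual cytokines in one pair, but is less likely to produce the same change in all four, particularly if you carry the parents alongside.

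I would go ahead, conditioning equal volumes at matched, subconfluent densities with one serum lot. Subtract blanks, normalise to viable cell counts, and keep each pair on the same plate, diluting samples that exceed the standard curve. Check CD45 and the tumour genotype on the harvested cells, especially if TNF, CCL3 and CCL4 rise together. Treat the four pairs as your biological replicates, and read consistent changes as tumour-cell secretion associated with lung selection. Showing that those cytokines drive colonisation would require perturbing them.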